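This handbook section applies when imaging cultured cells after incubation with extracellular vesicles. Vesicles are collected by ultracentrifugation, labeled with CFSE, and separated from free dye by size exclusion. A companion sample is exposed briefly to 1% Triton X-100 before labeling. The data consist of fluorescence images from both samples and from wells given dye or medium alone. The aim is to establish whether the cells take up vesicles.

A hurried report would equate puncta with vesicles and call the Triton sample a blank. That sample can retain nearly the full signal despite clean dye and medium wells, because unlysed vesicles and aggregates both label and elute early.

1. Compare both eluates by fluorescence, particle counting and electron microscopy, since adding detergent does not prove removal. Bilayers indicate incomplete lysis, while fluorescent particles without them suggest aggregates.

2. Estimate detergent molecules per lipid as 10^11 × microliters of 1% Triton / particle count. Two or three may be marginal.

3. Try greater volumes and longer exposure for survivors, or a density gradient for aggregates. Repeat step 1, because these remedies are untested and the evidence is limited.

4. Apply equal volumes from equal inputs, so that losses remain visible. Include a dilution series to confirm sensitivity.

5. Calculate 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across preparations. Low values support detergent sensitivity. Otherwise, write "cell-associated CFSE-labeled material," since vesicle uptake is neither established nor excluded.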